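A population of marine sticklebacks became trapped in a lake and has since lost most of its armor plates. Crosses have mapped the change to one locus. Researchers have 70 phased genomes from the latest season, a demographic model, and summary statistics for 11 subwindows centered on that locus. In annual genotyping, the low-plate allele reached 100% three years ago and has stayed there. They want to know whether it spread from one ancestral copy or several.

Start with how the pattern forms. A rising allele drags neighboring DNA with it. If all copies descend from one chromosome, fixation erases central diversity, giving a hard sweep. If several backgrounds rise, several haplotypes survive, giving a soft sweep. Farther away, recombination leaves one common haplotype among diverse others, and a window there looks linked.

An allele only partway to fixation also leaves a common haplotype among diverse others, but at the selected site itself. That is plausibly why classifiers trained on completed sweeps tend to call partial hard sweeps linked, and why unfixed alleles warrant extra classes, although reports on this differ.

Here the allele has reached 100%, so no unswept chromosomes remain at the site. The ordinary five classes follow: hard, soft, their two linked counterparts, and neutral.

Simulate about 2,000 examples of each under the lake's history, placing sweeps in the middle subwindow or, for linked classes, a random flanking one. Apply the data's masks, normalize each statistic across subwindows, and train a convolutional network. Check hard-versus-soft confusion on held-out simulations, then classify the locus.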